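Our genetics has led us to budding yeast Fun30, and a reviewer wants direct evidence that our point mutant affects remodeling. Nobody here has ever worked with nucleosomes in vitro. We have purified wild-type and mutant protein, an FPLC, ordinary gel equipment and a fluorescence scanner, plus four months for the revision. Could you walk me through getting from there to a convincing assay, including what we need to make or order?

I'd buy assembled nucleosomes and measure restriction site exposure, backed by ATPase and binding assays. Four months is enough, but Fun30 is a modest slider, so establish wild-type activity first.

Order fluorescent remodeling substrates with a buried restriction site and at least 50 bp of flanking DNA (EpiCypher sells this type). You also need matching naked DNA, the restriction enzyme, ATP, proteinase K, a malachite green kit and a control remodeler such as SNF2H. Unlabeled substrate with SYBR Gold staining also works.

- In weeks 1 to 3, run both proteins through gel filtration to check for aggregation, and match their concentrations on a gel. Confirm that naked DNA cuts fully while nucleosomes stay mostly protected.
- In weeks 4 to 7, titrate 25 to 500 nM wild type against 20 nM nucleosomes at 30°C. Use 25 mM HEPES pH 7.5, 50 mM KCl, 5 mM MgCl2, 1 mM DTT, 0.1 mg/ml BSA, 2 mM ATP and about 1 U/µl restriction enzyme. Stop samples over an hour in EDTA and SDS, digest with proteinase K and quantify cutting on an 8% polyacrylamide gel.
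- In weeks 8 to 12, compare rates at subsaturating and saturating Fun30, with three repeats and ideally two preps each. Include controls without ATP and without Fun30. Start making the ATPase-dead K603R now, as it rules out contaminating activity.
- Alongside these, measure DNA-stimulated ATPase activity and nucleosome binding by gel shift, to distinguish defects in binding, hydrolysis and coupling.

If wild type shows nothing by week 6 while the control works, try sliding on a 5% native gel, stopping with excess plasmid DNA. The next fallback is H2A-H2B dimer exchange, which Fun30 also catalyzes. That needs labeled histones, so approach a chromatin lab now. They can also help with salt dialysis assembly from purchased octamer if you need custom DNA. Ask whether they have yeast octamer too, since purchased nucleosomes usually carry human histones, which yeast INO80 slides much more slowly. Fun30 may not share that preference, but if activity is weak, compare the two on identical DNA.

Keep nucleosomes in low-binding tubes, dilute them just before use and avoid refreezing.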